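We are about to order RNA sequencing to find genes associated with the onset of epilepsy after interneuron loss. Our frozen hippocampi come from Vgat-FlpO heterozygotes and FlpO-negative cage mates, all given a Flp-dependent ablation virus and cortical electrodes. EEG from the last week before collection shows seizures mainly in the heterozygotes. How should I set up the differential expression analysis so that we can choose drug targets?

The standard contrast would be carriers against noncarriers, but it mixes ablation with genotype. Operated Vgat-FlpO carriers can seize without cell loss, at rates resembling those weeks after ablation. Your genes could therefore reflect the insertion or seizures unrelated to ablation, and no covariate can untangle that. Evidence on this susceptibility is sparse, so test your colony before paying for sequencing.

Randomize a new cohort of identically operated carriers to inducible ablation or control treatment, including vehicle and reporter-virus controls. After two weeks of recovery, record at least a week of continuous video-EEG. Then trigger ablation and record for four more weeks. For each week, calculate the mean change in seizure frequency in ablated carriers minus that in control carriers, checking that the controls hold steady.

Use ablated versus unablated carriers as your expression contrast, with baseline frequency as a covariate. If they seized beforehand, your candidates concern worsening of epilepsy at most. Describe any results from the frozen samples as combined effects of line and ablation.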